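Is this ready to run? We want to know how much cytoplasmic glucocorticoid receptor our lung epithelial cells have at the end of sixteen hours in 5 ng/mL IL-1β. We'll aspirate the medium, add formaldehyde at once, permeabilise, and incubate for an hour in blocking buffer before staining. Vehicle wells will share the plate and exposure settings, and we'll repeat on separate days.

Your cells leave the treatment well before you measure them, and an effect that has built up overnight can sometimes disappear in such an interval. In this line, IL-1β lowers dexamethasone-driven nuclear receptor by about 30% only when pretreatment continues through the steroid hour. Spend that hour in cytokine-free medium and no deficit is detectable, for reasons that aren't known.

Losing an effect that way takes living cells that can respond to the withdrawal. Yours go straight from IL-1β into formaldehyde, so during the hour in blocking buffer they can neither make receptor nor transport it. The staining will reflect their state at the end of exposure.

Go ahead as written, with ordinary buffers. Fix the treated and vehicle wells together, image them at the same settings, and express cytoplasmic intensity relative to vehicle for each day.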